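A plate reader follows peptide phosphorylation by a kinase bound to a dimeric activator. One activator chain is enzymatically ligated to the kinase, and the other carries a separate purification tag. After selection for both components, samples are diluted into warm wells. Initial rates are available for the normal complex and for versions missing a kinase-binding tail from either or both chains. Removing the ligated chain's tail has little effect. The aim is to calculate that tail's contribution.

First establish whether each complex survives the well conditions, using size exclusion with multiangle light scattering at matching temperature, buffer and, where feasible, concentration. The reason follows from what the reader sums.

Define retained activity from the rates as

R = (mutant − double deletion)/(wild type − double deletion).

A tail outside the dimer interface can still secure the assembly through the kinase. Suppose its deletion causes a fraction f of complexes to separate. The released chains keep their tails and pair into wild-type activators. Treating the contributions as roughly additive gives

R = (1 − f) × A + f × B,

where A is the intact mutant's normalized activity and B is that of the separated material, including any stimulation by free activator.

The tail's contribution is 1 − A. However, large f and B can put R near one even when A is zero. Measuring f alone cannot correct this, because B is unknown. Titrating free activator into the double deletion tests whether substantial B is plausible.

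Therefore, equate R with A only for a single species of the correct mass, where f is negligible.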